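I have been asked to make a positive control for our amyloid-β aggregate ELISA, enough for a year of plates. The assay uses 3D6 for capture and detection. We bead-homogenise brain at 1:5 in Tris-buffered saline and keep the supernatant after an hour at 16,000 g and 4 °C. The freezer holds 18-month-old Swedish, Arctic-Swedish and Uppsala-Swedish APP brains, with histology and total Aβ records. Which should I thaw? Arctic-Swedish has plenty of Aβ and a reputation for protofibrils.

A 16,000 g supernatant still holds large aggregates, probably including diffuse plaque fragments shaken loose by the beads. Dense cores mostly pellet, so much of that Arctic-Swedish Aβ would never reach my plate. Uppsala-Swedish Aβ aggregates rapidly into loose deposits, which can give the strongest signal despite less total Aβ and fewer small oligomers. That makes it my first candidate. If we spun at 100,000 g, I would favour the other two.

The evidence is narrow and the mechanism unproven, so I will pilot all three. I will split each supernatant, spin one part at 100,000 g and assay both in dilution series. The concentrations before and after, C16 and C100, give the sedimentable share, 1 − C100/C16. The best source has the largest product of supernatant volume and the dilution factor that reaches our control signal.

If much of it sediments, I am dispensing a suspension. I must skip further clarification, mix throughout and compare first and last aliquots. Freezing and a year of storage each need their own check.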